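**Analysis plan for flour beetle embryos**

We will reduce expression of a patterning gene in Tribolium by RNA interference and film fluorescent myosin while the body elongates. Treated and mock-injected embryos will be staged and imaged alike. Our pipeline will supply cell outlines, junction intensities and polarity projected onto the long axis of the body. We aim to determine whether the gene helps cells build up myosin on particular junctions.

Projection mixes strength with direction. In early Drosophila germbands, alignment exaggerates the polarity deficit of twist mutants, whose unprojected amplitude is not clearly lower, although it briefly rises slightly more slowly. Laboratories disagree about this, and it is not established in beetles, where it would make misdirected myosin look depleted.

We will therefore calculate each cell's period-2 Fourier amplitude from its perimeter intensity before averaging. We will compare amplitude, its rate of change and absolute misalignment between treatments, with embryos as replicates. If amplitude or rate differs, we will test recruitment by measuring junctional myosin density.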